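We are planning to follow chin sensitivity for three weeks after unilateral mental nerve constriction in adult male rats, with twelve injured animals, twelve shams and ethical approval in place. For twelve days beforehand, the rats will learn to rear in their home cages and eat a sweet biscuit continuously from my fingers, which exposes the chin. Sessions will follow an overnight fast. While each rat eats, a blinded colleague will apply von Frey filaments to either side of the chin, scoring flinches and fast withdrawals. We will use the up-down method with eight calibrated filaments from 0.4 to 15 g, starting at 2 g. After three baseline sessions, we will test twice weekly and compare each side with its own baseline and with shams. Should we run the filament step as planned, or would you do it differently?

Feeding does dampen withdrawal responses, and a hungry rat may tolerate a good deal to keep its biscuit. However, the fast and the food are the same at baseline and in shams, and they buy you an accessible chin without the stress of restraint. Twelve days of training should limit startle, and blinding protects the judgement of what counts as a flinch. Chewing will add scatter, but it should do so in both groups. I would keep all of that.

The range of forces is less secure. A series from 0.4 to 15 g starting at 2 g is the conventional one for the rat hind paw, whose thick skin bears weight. Does it suit the chin of an animal intent on a biscuit? Matching the feeding across groups makes the comparison fair, but it does not keep anyone's threshold within reach of your filaments. I could not calculate where those thresholds lie. Measured experimentally in rats hand-fed this way, they were surprisingly high, often about 16 to 32 g, though this has not been established widely.

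Your strongest filament could therefore go unanswered at baseline, in shams and even on the injured side. All would receive the same maximum score, and you might report that constriction did nothing when a substantial change had occurred entirely above 15 g.

Keep the up-down method, but start at 8 g and use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, recalculating the mean logarithmic step, which is about 0.20 for this set. That leaves several steps below the expected baseline for detecting hypersensitivity. Confirm in the first baseline session that most rats give both positive and negative responses, then hold the series and starting force constant for the whole three weeks.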